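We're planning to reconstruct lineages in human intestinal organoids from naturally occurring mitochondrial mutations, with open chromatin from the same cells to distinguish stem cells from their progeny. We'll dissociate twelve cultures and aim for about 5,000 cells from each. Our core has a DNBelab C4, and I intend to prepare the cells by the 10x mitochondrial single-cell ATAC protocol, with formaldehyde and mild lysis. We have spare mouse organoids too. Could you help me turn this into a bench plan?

The main thing to change is the fixative: plan on cold absolute methanol. The 10x formaldehyde step can transfer poorly to C4. In some cultured lines it leaves only about 10–20% of fragments mitochondrial, whereas methanol gives about 60–70% and better transcription start site (TSS) enrichment. With thin coverage, you would miss the mutations that connect related cells.

That advantage isn't established for organoids, so begin with a small pilot. Mix dissociated human and mouse cells, fix half with formaldehyde, and treat the rest as follows, keeping lysis identical. Every spin lasts 5 minutes at 4°C.

1. Fix in 1 mL of precooled absolute methanol on ice for 10 minutes.
2. Spin at 300 × g, gently resuspend in 1 mL of cold PBS, and spin again.
3. Permeabilize on ice for 10 minutes in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40.
4. Add 1 mL of wash buffer, which is the same mixture at pH 7.4 without NP-40. Spin and wash twice, all at 400 × g.
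5. Resuspend in PBS with 1% BSA, count with DAPI, and proceed with the DNBelab C Series Single-Cell ATAC Library Prep Set.
6. Sequence both halves to the same shallow depth, and mask nuclear copies of mitochondrial DNA (mtDNA) in the reference before alignment.

You want more unique mtDNA fragments per cell with methanol, adequate nuclear fragments and TSS enrichment, and no more than about 1% cross-species mtDNA. Adjust lysis and washes if contamination or nuclear signal gets worse. If both halves yield little, look at mtDNA copy number and permeabilization. Once methanol meets those criteria, use it for all twelve cultures. If the core can't fit in a pilot, go with methanol.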